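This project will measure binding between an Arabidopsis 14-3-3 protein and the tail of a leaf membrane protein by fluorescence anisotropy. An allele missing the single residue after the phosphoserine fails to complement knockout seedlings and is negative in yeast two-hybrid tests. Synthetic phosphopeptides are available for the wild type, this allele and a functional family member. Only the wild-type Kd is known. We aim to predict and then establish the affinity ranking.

We will provisionally assign the allele 3 to 25 times the wild-type Kd, allowing it to outrank the functional family member. That range is borrowed from a couple of channel tails, so full titrations will check it. We will not score the allele as nonbinding, because seedlings and yeast must add the phosphate themselves, and reduced phosphorylation combined with modestly weaker binding can mimic total loss. Phosphorylation will be quantified independently, using short kinase incubations and phosphate-affinity gels of seedling extracts with phosphatase-treated and serine-to-alanine controls.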